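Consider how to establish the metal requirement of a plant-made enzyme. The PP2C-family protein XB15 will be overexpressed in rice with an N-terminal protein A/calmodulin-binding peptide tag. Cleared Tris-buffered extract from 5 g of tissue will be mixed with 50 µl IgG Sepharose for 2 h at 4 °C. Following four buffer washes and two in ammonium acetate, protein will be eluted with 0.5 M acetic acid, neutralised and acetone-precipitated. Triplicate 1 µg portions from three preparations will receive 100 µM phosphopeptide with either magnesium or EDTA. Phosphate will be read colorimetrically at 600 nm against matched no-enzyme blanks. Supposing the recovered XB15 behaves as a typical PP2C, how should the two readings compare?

The obvious expectation is a strong signal with magnesium and almost none with EDTA. PP2C enzymes use loosely bound magnesium or manganese ions to activate the water that attacks the phosphate ester. Supplying magnesium permits turnover, while EDTA removes the metal and stops it.

That reading could be undone if the colour came from something else in the preparation, such as free phosphate or a rice phosphatase carried through on the beads. A no-enzyme blank would not subtract either one.

Free phosphate has little chance of surviving the procedure. The extract is buffered with Tris, and the plant's own phosphate is diluted away by six washes, with further cleanup at the precipitation step. Any remainder would enter the magnesium and EDTA reactions equally, so it could not create a difference between them.

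A contaminating enzyme would have to stay on a small bed of IgG Sepharose through all those washes, remain active after acid and acetone, and then rival a microgram of affinity-enriched, overexpressed phosphatase. To mimic the expected pattern it would also need to depend on added magnesium. Common plant acid phosphatases and PP1 or PP2A enzymes generally do not, so they would tend to give signal in both tubes. A trace of a native PP2C would respond to magnesium, but it would be heavily outnumbered by XB15, which we are supposing is recovered active. Neither source is a plausible explanation for a large difference.

The straightforward reading holds. Across the three preparations, the magnesium reactions should give absorbance at 600 nm well above their blanks, while the EDTA reactions should sit at or near theirs, indicating that XB15 needs a divalent metal and that magnesium meets that requirement.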